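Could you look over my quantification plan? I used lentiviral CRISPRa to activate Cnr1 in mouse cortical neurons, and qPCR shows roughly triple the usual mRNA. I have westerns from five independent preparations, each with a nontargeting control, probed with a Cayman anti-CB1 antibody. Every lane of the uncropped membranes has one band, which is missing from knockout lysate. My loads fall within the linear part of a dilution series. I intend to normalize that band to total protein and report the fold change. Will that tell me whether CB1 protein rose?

Yes, your plan suits these blots.

Extra care is needed when an antibody detects several bands, because they may respond differently even if all vanish in a knockout. With the Immunogenes anti-CB1 antibody, for instance, activation can raise a faint ~45 kDa band about two- to fivefold while the dominant ~33 kDa band stays level. Measuring the strongest band or the sum then hides much or all of the increase. Results vary between labs, so check that pattern yourself if you ever switch antibodies.

Your membranes show one gene-dependent band in both conditions. There is no second band to pick by mistake or to dilute the response, so proceed as usual:

1. Measure the band with the same box size in every lane and subtract local background.
2. Divide by that lane's total protein signal.
3. Express each value relative to the mean of the nontargeting controls.
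4. Report the fold change with a confidence interval, treating the five preparations as paired replicates.

Compare the direction with your qPCR, but do not expect the protein to match the threefold rise.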